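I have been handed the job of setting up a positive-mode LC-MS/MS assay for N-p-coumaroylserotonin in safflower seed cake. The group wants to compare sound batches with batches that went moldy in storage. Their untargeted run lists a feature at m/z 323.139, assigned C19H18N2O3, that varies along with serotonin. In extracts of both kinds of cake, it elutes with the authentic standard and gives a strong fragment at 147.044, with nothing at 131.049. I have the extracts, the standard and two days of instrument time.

Can I tune on the standard? That goes wrong when a name rests on formula, general spectral resemblance and a link to serotonin, while the sample holds an isomer with an oxygen on the other side of the amide bond. In beer from Fusarium-infected malt, this mass can belong to a compound giving cinnamoyl at 131.05, which a coumaroyl transition would miss.

Here the cake's own spectrum already answers the question. Its acyl ion is 147.044, and 323.139 minus 147.044 leaves 176.095, the mass of serotonin. Retention also agrees with the standard, in both sound and moldy material. The assignment is well supported, so I will develop the assay in the ordinary way.

1. I will prepare a stock of the standard, infuse a dilution and optimize the source for 323.1.
2. I will optimize collision energy for 323.1 → 147.04 as the quantifier, then choose a second strong fragment from the standard as the qualifier.
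3. I will run the standard on the assay gradient to set the retention window and the expected ratio of qualifier to quantifier.
4. I will prepare a calibration series covering the extracts' range and establish the lowest level that I can measure reliably.
5. I will spike cake before extraction and extract after it, subtracting the native signal, to assess recovery and ion suppression. If suppression matters, I will use standard addition or a suitable internal standard.
6. I will inject the batches in random order, with blanks and a pooled quality control sample at intervals, and accept peaks that meet the retention and ion ratio criteria.
7. I will correct for dilution and sample mass, then compare sound and moldy batches on a dry weight basis.

Since the standard matches the analyte, I can report concentrations under the name N-p-coumaroylserotonin.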